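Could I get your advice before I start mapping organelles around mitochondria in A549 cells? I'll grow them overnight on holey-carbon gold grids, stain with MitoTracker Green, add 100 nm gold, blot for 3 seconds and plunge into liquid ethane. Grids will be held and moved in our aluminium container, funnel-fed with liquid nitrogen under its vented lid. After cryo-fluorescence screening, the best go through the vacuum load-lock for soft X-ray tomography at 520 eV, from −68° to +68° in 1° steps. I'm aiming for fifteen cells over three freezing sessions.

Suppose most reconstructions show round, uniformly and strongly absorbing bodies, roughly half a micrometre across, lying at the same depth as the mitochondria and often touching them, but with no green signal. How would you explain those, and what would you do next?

Those are almost certainly lipid droplets, and I'd add a neutral-lipid stain at the next freezing session so you can label them in your maps.

At 520 eV you're in the water window, where carbon absorbs strongly and water only weakly. A droplet packed with triglycerides and cholesteryl esters is therefore one of the darkest, most uniform objects in a cell. Half a micrometre is an ordinary size, A549 cells commonly contain droplets, and they often sit against mitochondria. You wouldn't expect them to accumulate MitoTracker Green, either.

Could they be frost picked up in the container? That would lie on the sample surface and absorb weakly, whereas these are dark and at mitochondrial depth, which your tilt range is ample to establish. The gold absorbs strongly, but the beads are a fifth of the diameter, and clumps would look irregular. Lysosomes and lamellar bodies generally have less uniform interiors.

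So I'd use a red or far-red stain, such as LipidTOX Deep Red, alongside the MitoTracker, and register the cryo-fluorescence to the tomograms. In the data you already have by then, segment the bodies and measure their linear absorption coefficients, which should cluster well above those of mitochondria. Then record droplet number, diameter and the fraction touching mitochondria for each cell across the three sessions. Describe the touching as close apposition, since a resolution of tens of nanometres won't reveal molecular tethers.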